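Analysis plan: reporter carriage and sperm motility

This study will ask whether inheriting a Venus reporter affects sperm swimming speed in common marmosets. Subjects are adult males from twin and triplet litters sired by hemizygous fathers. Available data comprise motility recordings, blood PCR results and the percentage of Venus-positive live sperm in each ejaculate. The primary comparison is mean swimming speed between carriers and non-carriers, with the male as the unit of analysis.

Groups will be assigned by controlled transgene PCR on sperm and on skin fibroblasts that have been frozen, thawed and recultured for at least five days to deplete blood cells. Two positives will define a carrier and two negatives a non-carrier. Ambiguous results will be repeated with purified sperm.

Existing measurements could put controls in the carrier group, because littermates exchange blood stem cells and non-carriers can have appreciably fluorescent sperm. Since the frequency of such fluorescence is unknown, we will plot it against confirmed genotype, but never use it for classification.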